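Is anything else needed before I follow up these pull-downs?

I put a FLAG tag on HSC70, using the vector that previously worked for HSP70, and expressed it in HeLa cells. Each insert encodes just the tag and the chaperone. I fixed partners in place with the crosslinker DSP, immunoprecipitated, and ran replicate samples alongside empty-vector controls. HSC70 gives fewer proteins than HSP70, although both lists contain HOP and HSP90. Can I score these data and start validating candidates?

Yes, you can go ahead with the constructs you have.

Reusing an HSP70 design for HSC70 is a real hazard when the covalent link comes from ubiquitin fused to the bait. With wild-type ubiquitin, HSC70 can return practically nothing while HSP70 looks healthy, apparently because the added ubiquitin starts lysine 48 chains that lead to degradation. Anyone using that design should put K48R ubiquitin in both baits.

Your inserts encode only FLAG and the chaperone, and DSP supplies the covalent link. There is no fused ubiquitin to start those chains or to mutate. Recovering HOP and HSP90 is also a good sign that the pull-downs worked.

Score each bait against its empty-vector controls as you normally would, with a 5% false discovery rate. For the comparison between chaperones, normalize to the amount of bait recovered and test the intensities directly, since a protein can narrowly miss one list and narrowly make the other. Then take candidates that appear in independent preparations and confirm them by reciprocal immunoprecipitation, ideally using the endogenous proteins.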